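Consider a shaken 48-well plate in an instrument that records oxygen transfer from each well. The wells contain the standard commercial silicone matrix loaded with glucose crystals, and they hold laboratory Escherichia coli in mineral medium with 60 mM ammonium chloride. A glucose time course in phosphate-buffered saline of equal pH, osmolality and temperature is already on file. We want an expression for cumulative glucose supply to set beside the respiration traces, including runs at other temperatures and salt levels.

Start with how glucose reaches the liquid. Readily accessible crystals dissolve early, contributing a mass m0. Osmosis then draws water into the matrix and drives sugar out at a nearly steady rate v. After time t, the mass is therefore

m = v × t + m0.

If transport alone set v, the saline curve would serve. However, an assay counts only what arrives as glucose. With ammonium present, the standard matrix delivers about half as much, possibly because ammonia reacts with the concentrated sugar inside it. That explanation remains tentative. The reduction levels off around 20 mM, so at 60 mM expect the saline curve to overstate supply roughly twofold.

It follows that v must be measured in the actual medium without cells. At times spanning the run, assay three separate wells, determine evaporation by weighing, and calculate m as concentration times remaining volume. Fit both slope and intercept, dropping late points where release saturates. Constants from 96-well plates cannot be borrowed for this geometry.

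Call the fitted slope v_ref. Now change only factor i, such as temperature or osmolality, and measure the new slope v_i. That factor scales delivery by v_i / v_ref. If the factors act independently, their ratios multiply:

m = v_ref × Π(v_i / v_ref) × t + m0.

Independence is an assumption, so predict some combinations withheld from fitting and compare the errors with well-to-well scatter, typically about 10%. Acidity and ammonium may interact, which means acidic media without ammonium need their own measurements.

Supply equals consumption only while glucose is limiting. Before interpreting the traces that way, confirm that residual glucose is near zero and oxygen transfer has fallen to a low plateau after the batch phase.

Finally, these terms belong to one material and medium. A reformulated high-release silicone has a larger burst and ratios near one for ammonium, pH and osmolality. Refit for each plate type, and do not extend the equation directly to complex media.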